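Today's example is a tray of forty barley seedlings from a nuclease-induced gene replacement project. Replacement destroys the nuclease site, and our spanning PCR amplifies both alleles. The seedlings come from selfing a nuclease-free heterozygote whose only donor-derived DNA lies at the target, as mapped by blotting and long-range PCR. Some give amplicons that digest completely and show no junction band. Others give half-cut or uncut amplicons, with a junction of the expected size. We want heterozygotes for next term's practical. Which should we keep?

These patterns arise because each seedling inherits two copies of the locus, and only the product of an original copy can be cut. Two originals give complete digestion, one gives roughly half, and none gives an intact band.

You may remember that this reading can fail in primary transformants. There, a donor carrying the target's promoter can recombine, build the junction itself and integrate elsewhere. Ectopic targeting or a patchwork of altered tissue can also imitate a heterozygote. Among such plants we would favor fully resistant ones with any junction, because they probably experienced strong, early cutting.

But look at the parent of our tray. Its only donor-derived DNA is at the target, and it has no nuclease to pass on. There is no stray junction to inherit and no fresh cutting to create chimeras. So we read the gel as usual. Check that the starting-line control cuts completely, then keep the half-cut, junction-positive seedlings. They are your heterozygotes, and they should make up about half the tray.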